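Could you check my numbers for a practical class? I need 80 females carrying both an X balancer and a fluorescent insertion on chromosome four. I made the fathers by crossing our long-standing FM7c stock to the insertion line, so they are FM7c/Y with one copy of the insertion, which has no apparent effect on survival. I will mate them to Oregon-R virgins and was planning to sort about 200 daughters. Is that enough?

Yes, that should be enough. The calculation would be doubtful with FM7-A, Tb¹, an X;4 translocation that keeps its rDNA and essential X tip on an unmarked fourth. Its males must retain that chromosome, and daughters inheriting the other fourth can be scarce. Your fathers carry FM7c, which is not implicated, so ordinary segregation applies. Set up the cross as planned. Every regular daughter will receive the balancer and about half will receive the insertion. You need roughly 80/0.5 = 160 daughters, and sorting 200 leaves a sensible margin for chance.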